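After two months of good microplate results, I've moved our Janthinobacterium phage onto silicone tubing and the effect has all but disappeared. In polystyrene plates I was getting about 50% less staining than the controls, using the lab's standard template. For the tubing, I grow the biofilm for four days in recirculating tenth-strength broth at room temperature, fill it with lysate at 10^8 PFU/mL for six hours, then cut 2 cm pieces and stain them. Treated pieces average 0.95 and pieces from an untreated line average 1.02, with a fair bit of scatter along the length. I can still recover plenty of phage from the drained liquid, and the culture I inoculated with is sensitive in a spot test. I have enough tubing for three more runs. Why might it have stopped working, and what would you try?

My best bet is that four-day, nutrient-limited biofilm is much less susceptible than your plate biofilm, with slow-growing cells and more matrix. Check the plate template, though: if phage goes in with the inoculum, you measured prevention, and it may never have removed established biofilm.

See what the template's controls receive, too. Heat-inactivated stock can itself increase biofilm, which would inflate the plate effect relative to your comparison with untreated tubing. This varies between systems, so if you used it, check live and heated stock against an equal volume of plain medium in a plate before spending more tubing.

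Staining could also hide an effect, because silicone takes up crystal violet and dead material still stains. If your strain makes violacein, that absorbs at similar wavelengths. Check stained sterile offcuts and extracts of unstained biofilm first, and try the tubing's age, medium and exposure in plates.

Then I'd use the runs this way:

1. Compare one-day and four-day biofilms, measuring viable counts alongside staining. Cut each line into sections before treatment and alternate phage and phage-free medium along it, to control for position. Wash recovered cells before plating.
2. Treat four-day biofilm for 24 hours at 10^9 PFU/mL in fresh, recirculating medium, with a matched plain-medium control, since a static fill can run short of oxygen.
3. Repeat the best condition, or test phage added at inoculation if nothing worked.

Spot test a few tubing isolates too, since the inoculum's sensitivity doesn't exclude resistance or contamination after four days. Recovering phage only shows that it survives, so compare input and output titers for evidence of replication.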